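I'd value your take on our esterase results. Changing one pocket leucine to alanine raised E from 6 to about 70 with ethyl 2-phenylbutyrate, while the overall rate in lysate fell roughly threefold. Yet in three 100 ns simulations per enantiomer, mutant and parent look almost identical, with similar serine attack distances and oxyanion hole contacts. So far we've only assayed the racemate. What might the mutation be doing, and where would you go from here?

My best bet is that the leucine helped the slow enantiomer react, perhaps by holding its ethyl or phenyl group in a productive position, and removing it hurts that enantiomer much more than the fast one. If the threefold drop reflects kcat/KM, the fast enantiomer has lost roughly threefold and the slow one about thirtyfold. Alternatively, the new cavity may let the slow enantiomer settle into an unproductive pose, where it would also inhibit turnover of the fast one. The lysate rate could simply reflect less soluble enzyme, though, so I wouldn't interpret it yet.

The similar simulations aren't surprising. Going from E of 6 to 70 corresponds to only about 1.5 kcal/mol in relative transition state energies, which distances in the substrate complex can easily miss. Runs of 100 ns may also never leave the starting binding mode.

I'd first confirm E at two or three conversions between 20 and 50%, calculating it from both substrate and product ee, since small integration errors matter at 70. Include an empty-vector lysate, because background hydrolysis lowers apparent E. Then purify both enzymes and measure kcat and KM with each enantiomer separately, using about eight concentrations from 0.2 to 5 times KM as solubility allows, at constant cosolvent. The slow ester must be very pure, since at this E, 1% of the fast one contributes about 40% of the initial rate. Following the product by chiral chromatography gets around that.

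A selective fall in the slow enantiomer's kcat/KM would support lost transition state stabilisation, while kcat and KM falling together would suggest unproductive binding. That alone cannot change E, so it would be an accompanying effect. If pure enantiomers aren't available, chiral time courses on the racemate with purified enzyme will get you much of the way.

For further modelling, use the tetrahedral intermediates and examine the histidine hydrogen bond to the leaving oxygen. At the bench, try valine, isoleucine and methionine there, which may recover rate while retaining selectivity.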